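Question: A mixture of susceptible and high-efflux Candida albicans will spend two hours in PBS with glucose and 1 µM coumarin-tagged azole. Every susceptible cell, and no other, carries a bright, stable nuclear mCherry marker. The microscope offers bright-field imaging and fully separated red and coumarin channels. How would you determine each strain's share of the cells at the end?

Model answer: Bleed-through is no concern, because the channels are fully separated. The incubation does resemble one borrowed from another dye, and unsuitable loading conditions mislead whenever darkness is used to classify cells. Unlike rhodamine 6G, this azole needs rich medium, probably for growth, and long exposures can inflate its uptake, probably through membrane damage.

Both strains will indeed lack visible azole here. However, identity comes from mCherry, so no level of azole staining can change a cell's assignment. Keep the incubation as planned and count in the ordinary way. Outline several hundred cells in random bright-field views, score each for a red nucleus, and report the red fraction as susceptible and the remainder as high-efflux.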